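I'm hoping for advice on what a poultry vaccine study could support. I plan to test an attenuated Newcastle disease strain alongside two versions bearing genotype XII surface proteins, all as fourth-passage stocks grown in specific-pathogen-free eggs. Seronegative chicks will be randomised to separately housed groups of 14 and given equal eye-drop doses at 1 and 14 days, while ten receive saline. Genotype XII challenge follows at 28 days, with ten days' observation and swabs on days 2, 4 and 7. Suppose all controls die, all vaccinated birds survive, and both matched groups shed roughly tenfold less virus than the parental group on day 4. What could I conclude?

The deaths of all ten saline controls establish that the challenge was lethal, and randomised, seronegative chicks leave vaccination as the clear explanation for survival. Protection by the parental strain is expected, because Newcastle disease viruses belong to one serotype. Any advantage of matching must therefore appear in shedding.

One concern is that the swabs might detect residual live vaccine. By day 4, however, eighteen days have passed since the booster, and vaccine shedding in twice-immunised birds should be slight. It would have to rival challenge shedding, mainly in the parental group, to create a tenfold gap. That is unlikely, and an assay specific to the challenge virus would settle it.

Separate housing also means that birds share their exposure to virus shed by pen mates. A pen effect could contribute, but every bird receives a direct challenge, day 4 leaves limited time for secondary spread, and both matched groups show the same reduction. Housing is consequently a less likely explanation than the vaccines.

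Equal doses need not give equal immune stimulation, since different surface proteins can alter how well a vaccine replicates in the chick. This could contribute to a difference of this size, but it affects the explanation for the benefit without removing it. Pre-challenge antibody titres against both parental and genotype XII antigens would help distinguish a better-matched response from a generally stronger one.

The results would support the conclusion that all three vaccines protect against death from genotype XII challenge two weeks after boosting, and that the matched versions reduce day 4 shedding roughly tenfold further, consistent with a benefit of antigenic matching. Days 2 and 7 would show whether that advantage extends across the infection. The study would not establish better survival than with the parental vaccine, reduced transmission, lasting immunity or performance in chicks with maternal antibodies.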